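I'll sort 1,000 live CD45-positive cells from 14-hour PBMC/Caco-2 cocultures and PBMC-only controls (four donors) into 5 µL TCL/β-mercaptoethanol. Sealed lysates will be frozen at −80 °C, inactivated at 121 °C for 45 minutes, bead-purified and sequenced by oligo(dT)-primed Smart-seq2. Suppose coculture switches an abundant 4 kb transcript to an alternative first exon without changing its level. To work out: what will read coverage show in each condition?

An alternative first exon is visible only if the cDNA reaches the 5′ end. Smart-seq2 primes at the poly(A) tail, so this requires about 4 kb of unbroken RNA between the tail and the first exon.

The question is whether that length survives 121 °C for 45 minutes. TCL and β-mercaptoethanol protect RNA by denaturing RNases, but they do not stop chemical cleavage of the backbone by its own 2′-hydroxyl groups, which accelerates steeply with temperature. Even one break per 500 nucleotides would mean eight breaks per transcript, leaving about 0.03% intact. As a rough estimate, this treatment will leave pieces a few hundred nucleotides long or shorter, so high abundance will not rescue full-length coverage.

Bead purification will lose the smallest pieces. Of the remainder, oligo(dT) will mainly prime those still attached to a poly(A) tail. Template switching can occur at their broken ends, so some library may form, but first-exon fragments will go uncopied apart from occasional internal priming. Both conditions suffer the same damage, which does not help, because it removes the only region in which they differ.

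To see the switch, I need to avoid heating the RNA. If inactivation is required, I should agree a validated chemical method with biosafety staff and check the cDNA size distribution on spare sorted cells. If the heat step must stay, a random-primed library or short exon-specific RT-qPCR assays might work, depending on what survives in a pilot.

As planned, coculture and control will look essentially alike in all four donors. Any usable libraries will have low complexity, with reads piled at the shared 3′ end and virtually none over either first exon, so the switch will be missed.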